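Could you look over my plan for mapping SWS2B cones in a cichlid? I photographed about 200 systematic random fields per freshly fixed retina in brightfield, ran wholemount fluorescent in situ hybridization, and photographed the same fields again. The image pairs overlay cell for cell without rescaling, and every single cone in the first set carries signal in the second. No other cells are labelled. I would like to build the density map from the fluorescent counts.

Go ahead with the fluorescent counts. Hybridized retinas give misleadingly low densities when cones come away during processing or patches fail to label, and then the numbers should come from an unhybridized eye. Your overlays exclude both problems at the very sites you will count, since each original single cone is still present and positive. They also show that the fields have not shrunk. Divide the labelled cells in each field by its area in mm², smooth with a Gaussian kernel matched to your grid spacing, and read off the peak.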